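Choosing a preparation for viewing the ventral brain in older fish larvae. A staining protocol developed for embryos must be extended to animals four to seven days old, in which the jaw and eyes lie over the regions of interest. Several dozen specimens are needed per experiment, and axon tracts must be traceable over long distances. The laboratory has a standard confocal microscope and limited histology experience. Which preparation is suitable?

Whole-mount staining of isolated brains is the best choice, since it removes the obstructing tissue, preserves long tracts and requires no sectioning. Dozens of zebrafish brains can be freed together using trichloroacetic acid (TCA) and collagenase.

1. Fix overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton), then wash.
2. Rock in 1 mg/ml collagenase in PBS at room temperature until larvae start falling apart (10 to 20 minutes). Wash in PBST and swirl gently to release the brains.
3. Stain in batches with 0.5 to 1% Triton, allowing one to three days in primary.
4. Mount in PBS or 70 to 80% glycerol, ventral side towards the coverslip, using spacers.

Yield is uncertain, so pilot your oldest larvae, checking tract continuity and staining against PFA controls. Anti-GFP and anti-acetylated tubulin work, but for TCA-sensitive antigens, native fluorescence or bright-field anatomy, fix overnight at 4°C in 4% PFA with 4% sucrose. Rinse, pin on Sylgard and remove the eyes, jaw and skin with fine forceps, allowing several minutes each after practice.

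If peripheral nerves or retinal connections must be retained, use intact, bleached and cleared larvae, accepting a weaker deep signal. Cryosections are a fallback for antibodies that will not penetrate, but make tracts hard to reconstruct.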